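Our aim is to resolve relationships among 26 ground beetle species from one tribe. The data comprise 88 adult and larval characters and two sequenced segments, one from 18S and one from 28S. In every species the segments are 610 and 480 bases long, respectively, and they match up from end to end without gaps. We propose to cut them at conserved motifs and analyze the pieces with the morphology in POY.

The main step is a thorough joint search of all fragments and morphology as proposed, with equal costs and morphology weighted one.

Combining data this way becomes risky when rRNA varies in length. Many gap placements are then nearly equally cheap, and the program can pick those that favor the morphological tree, concealing molecular disagreement. Such data call for fixing structurally secure positions and optimizing only the remainder. Our segments have identical lengths and correspond base for base, so there are no competing gap placements for morphology to choose among. Folding the sequences and dividing them by helix would add work for little benefit, and we will proceed without it.

We will use multiple starting trees with branch swapping, take the strict consensus of the shortest trees, and report Bremer support. Resampling whole fragments would not give values comparable with ordinary site resampling. Separate molecular and morphological searches will show where the two sources differ, and we will describe those differences alongside the combined tree.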